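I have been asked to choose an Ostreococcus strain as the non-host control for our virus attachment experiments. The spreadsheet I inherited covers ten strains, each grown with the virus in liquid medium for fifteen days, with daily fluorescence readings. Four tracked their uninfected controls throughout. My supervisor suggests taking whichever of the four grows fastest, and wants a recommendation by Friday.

I can't call these non-hosts yet. Strains that survive in liquid can clear in soft agarose, and occasionally the reverse occurs, so my control might actually be a host. I'll test all ten both ways with matching lysate, starters, light and temperature. Alongside fresh liquid infections, I'll spot 3 µl in duplicate onto exponentially growing cells in 0.15% agarose and read them after seven days. I'll check conflicts for plaques at high dilution and record each format separately. Only double negatives make my shortlist, so Friday's answer must be provisional.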